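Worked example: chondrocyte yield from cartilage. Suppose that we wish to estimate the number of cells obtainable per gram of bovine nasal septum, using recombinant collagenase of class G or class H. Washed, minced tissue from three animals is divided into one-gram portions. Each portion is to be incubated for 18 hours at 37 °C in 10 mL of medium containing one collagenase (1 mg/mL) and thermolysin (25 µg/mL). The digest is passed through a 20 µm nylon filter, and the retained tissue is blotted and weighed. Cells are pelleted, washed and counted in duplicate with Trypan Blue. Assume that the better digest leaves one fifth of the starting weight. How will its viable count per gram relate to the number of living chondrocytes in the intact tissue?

A chondrocyte is counted only if it is freed from the matrix, passes the filter, survives washing and excludes the dye. Thermolysin may release some cells itself, but it is present equally in both digests, and a cell counts towards yield whichever enzyme freed it. The residue suggests that roughly a fifth of the cells remain trapped, although weight is only an approximate guide to cell content. Others die during mincing and incubation or are lost in handling, and little division occurs in 18 hours to offset this. The viable count per gram will therefore underestimate the living chondrocytes in intact tissue, reaching roughly four fifths of their number at best and probably less.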